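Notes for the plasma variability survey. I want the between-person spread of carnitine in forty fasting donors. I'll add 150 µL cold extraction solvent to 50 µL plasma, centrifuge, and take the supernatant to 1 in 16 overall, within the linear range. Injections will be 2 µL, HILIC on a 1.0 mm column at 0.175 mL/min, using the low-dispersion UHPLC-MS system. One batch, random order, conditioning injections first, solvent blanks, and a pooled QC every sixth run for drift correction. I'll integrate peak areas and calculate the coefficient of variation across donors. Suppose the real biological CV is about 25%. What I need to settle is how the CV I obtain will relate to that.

Let's follow a carnitine molecule through. It starts in plasma at tens of micromolar, small, polar and essentially unbound. Cold solvent drops out the proteins and stops enzyme activity, while our molecule stays in the supernatant. It then waits in the autosampler, where it is stable. Acylcarnitines could hydrolyse and add to the pool, but they are less abundant, and that reaction is slow in a cold extract that isn't alkaline. We should still be measuring the donor's free carnitine.

Next it enters the narrow column. Could low flow and small volumes make the areas erratic? A flow of 0.175 mL/min is comfortable for a UHPLC pump, 2 µL is a routine injection, and the low-dispersion system suits a 1.0 mm column. With the usual acetonitrile-rich diluent, carnitine should be retained well. Independent errors add as variances, so we would need a technical CV of about 17% to turn 25% into 30%. Roughly 3 to 8% is more likely, and the pooled QCs will show the injection part of that.

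Finally it reaches the ion source, where co-eluting material could suppress its signal differently in each donor. The pooled QC can't see that, although labelled carnitine would correct it. But these are similar fasting plasmas, diluted sixteenfold, with a strongly ionising analyte in the linear range. Shared suppression cancels out of a CV, and the donor-specific part is unlikely to approach 17%.

So we should obtain a CV close to the biological one, with slight inflation. Technical scatter of 5% gives √(25² + 5²), or about 25.5%, and even 10% gives only about 27%. Sampling just forty donors moves the estimate by roughly three percentage points either way, which is more than the method is likely to add.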